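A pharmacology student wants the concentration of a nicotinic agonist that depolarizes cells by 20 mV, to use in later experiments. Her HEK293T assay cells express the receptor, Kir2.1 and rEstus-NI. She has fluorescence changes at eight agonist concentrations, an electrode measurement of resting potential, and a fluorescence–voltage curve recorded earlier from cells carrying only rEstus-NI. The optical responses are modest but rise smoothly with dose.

Most people would first convert the signals to millivolts with the existing curve and interpolate the dose.

**1. Why would that give the wrong concentration?**

The curve describes the sensor without Kir2.1. With the channel present, rEstus-NI can lose about half its response, and strong expression can shift its midpoint positive by tens of millivolts or flatten the response altogether. A smaller amplitude makes depolarization look weaker, leading her to choose too much agonist. The midpoint shift adds an error that depends on the starting voltage, so simply doubling the signals will not work.

**2. How can she establish whether her cells are affected?**

She should clamp cells with and without Kir2.1 from −120 to +80 mV and normalize fluorescence to −120 mV. She then fits each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh midpoint and k slope factor, distrusting almost flat traces. Next she computes ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone), and plots ΔF against current density at −120 mV. Weaker signals at larger currents suggest interference. Similar suppression by nonconducting Kir2.1-V302M excludes clamp error as the explanation.

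**3. How does she obtain a defensible dose?**

Above all, she needs a curve from cells whose Kir2.1 expression matches her assay. For each concentration, she multiplies the measured F/F(rest) by that curve's value at the resting potential to obtain F. She then calculates

V = Vh + k × ln[(Fmax − F)/(A − Fmax + F)],

subtracts the resting potential and interpolates to 20 mV.

If the matched curves are flat or highly variable, she should repeat the dose series with Kir2.2, titrated to the desired resting potential, or with rEstus-NI carrying A79W, which loses only about a seventh of its response. Either change requires its own calibration.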